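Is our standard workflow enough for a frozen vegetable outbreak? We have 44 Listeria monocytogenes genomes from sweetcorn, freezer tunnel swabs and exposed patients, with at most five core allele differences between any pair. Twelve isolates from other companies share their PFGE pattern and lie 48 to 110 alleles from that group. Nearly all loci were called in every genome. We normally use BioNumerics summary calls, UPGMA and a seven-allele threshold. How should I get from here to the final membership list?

Go ahead with UPGMA and your normal threshold. They become unreliable when a lineage shared among producers puts an unrelated isolate within the outbreak's own range of distances. UPGMA, with its assumption of equal rates, can then join that isolate ahead of a divergent true member, and you would want a rooted neighbor-joining tree to judge the clade. Your closest outside isolate is 48 alleles away, nearly ten times the largest internal distance. No isolate is near the boundary, so the choice of algorithm should matter little.

1. Keep the summary calls and ignore missing loci pairwise. Record the call rates, which show that the small distances are not a product of missing data.

2. Draw the UPGMA dendrogram with all 56 genomes. Showing the other companies' isolates lets readers see the separation that PFGE missed.

3. Apply the seven-allele threshold and provisionally list the 44 sweetcorn, tunnel and patient isolates. State the internal maximum and the distance to the nearest outsider beside the figure.

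4. Complete the ordinary whole-genome confirmation. Whole-genome MLST is convenient in the software you already use. If you prefer SNPs, map to a closely related reference, ideally closed, remove variants occurring three or more to 1,000 bases, and build a maximum likelihood tree with bootstraps. If you include an outgroup, check the counts again without it.

5. Make sure the twelve comparison isolates remain outside, and export the variants that distinguish each from all members. Look at the reads if the analyses disagree.

6. Agree on the final list with the epidemiologists, using patient interviews and distribution records.

As further isolates arrive, compare their distances with these two ranges. An unlinked isolate only a few alleles from the sweetcorn group would be a reason to revisit the tree. Your present data support the standard workflow.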